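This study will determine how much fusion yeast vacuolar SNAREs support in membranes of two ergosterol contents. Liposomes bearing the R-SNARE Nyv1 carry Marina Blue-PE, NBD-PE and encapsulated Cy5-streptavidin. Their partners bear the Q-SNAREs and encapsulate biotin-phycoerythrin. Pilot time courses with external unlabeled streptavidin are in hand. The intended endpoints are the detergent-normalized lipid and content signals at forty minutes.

The lipid dyes sit only on the Nyv1 side, and with vacuolar SNAREs lipid mixing can depend on which side is labeled. Replicating the pilot design could therefore yield a precise but misleading endpoint. Evidence for a similar content effect is limited to one probe pair with neuronal SNAREs, so we will test that directly.

At each ergosterol content, we will also prepare Q-SNARE liposomes with the lipid dyes and Cy5-streptavidin, and Nyv1 liposomes with biotin-phycoerythrin. Corresponding batches must match in lipid concentration, protein incorporation, size and probe spectra with and without detergent. Both orientations will run in parallel across independent preparations, with 5 µM external streptavidin except during content detergent calibration.

For each readout and composition, we will report the orientations separately and compare their difference with preparation variability. Where it exceeds that variability, neither value nor their mean will be called an extent of fusion. Where they agree, estimates will still require content mixing and probe calibration. Because lipid composition may contribute, agreement at one ergosterol content will not validate the other.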